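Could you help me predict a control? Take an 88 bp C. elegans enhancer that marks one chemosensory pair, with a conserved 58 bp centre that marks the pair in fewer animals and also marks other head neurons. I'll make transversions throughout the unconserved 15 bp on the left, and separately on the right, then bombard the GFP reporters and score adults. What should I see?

Your only guide to these full-length mutants is a shorter construct. That is a weak basis for prediction, because trimming a densely packed control region alters spacing and junctions and can uncover activity normally held in check.

Your centre is both less reliable and less selective than its parent, so it may reach the chemosensory pair by another route. It would tempt you to expect at least some GFP, and to discard dark lines as failed transformations. Poor conservation is no assurance either, since alignments can miss functional edges.

Expression may persist, but be ready to see none anywhere, from either mutant. Mutating a flank can extinguish a core that still works when both flanks are missing. The reason is unresolved, and there is too little evidence to give you odds.

Treat these constructs as experiments in their own right. Add the double substitution and both single deletions, and count target and other neurons separately, with the 88 bp reporter alongside. Keep dark lines that carry the transformation marker, and examine several independent ones. If both nonoverlapping substitutions are silent, chance creation of a repressor site is less plausible. Follow up with a different replacement sequence and native fragments between 58 and 88 bp.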